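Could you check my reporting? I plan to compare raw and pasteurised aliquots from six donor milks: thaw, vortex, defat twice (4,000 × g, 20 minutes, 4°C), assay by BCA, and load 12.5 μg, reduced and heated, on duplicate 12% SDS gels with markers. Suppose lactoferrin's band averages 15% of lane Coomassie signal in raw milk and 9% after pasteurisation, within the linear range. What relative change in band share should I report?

Report a 40% relative decrease in lactoferrin's band share, since (9 − 15)/15 = −0.40. That is a fall of 6 percentage points, leaving 60% of the raw share.

I do wonder about the fat, because it can smear lanes and inflate BCA readings, and skimming takes some protein with it. But two cold spins should leave too little to disturb a 12.5 μg load, and dividing by total lane signal cancels modest loading errors. Could the cream carry off enough protein to matter? Fat globule membrane proteins are only a few percent of milk protein, and lactoferrin is mostly in the aqueous phase. Both aliquots also get the same spins, so losing that small fraction couldn't plausibly move the band from 15% to 9%.

With the signal in the linear range, I'm happy with the figure. Average the duplicate gels, show the six paired changes for the spread, and write: "Lactoferrin's share of Coomassie lane signal in defatted milk fell from 15% to 9% after pasteurisation, a 40% relative decrease."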